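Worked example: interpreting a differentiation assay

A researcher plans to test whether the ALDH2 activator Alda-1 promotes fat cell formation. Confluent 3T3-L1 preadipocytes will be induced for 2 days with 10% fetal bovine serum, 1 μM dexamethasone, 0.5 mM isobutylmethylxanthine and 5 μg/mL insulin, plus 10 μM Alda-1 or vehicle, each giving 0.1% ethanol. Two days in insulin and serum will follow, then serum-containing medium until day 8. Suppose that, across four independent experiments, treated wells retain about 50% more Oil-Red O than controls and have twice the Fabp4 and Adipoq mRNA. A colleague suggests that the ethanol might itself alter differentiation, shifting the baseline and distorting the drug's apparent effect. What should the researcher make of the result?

The researcher should conclude that 10 μM Alda-1 promotes differentiation of 3T3-L1 cells under these conditions. The ethanol does not undermine that reading.

Both sets of wells receive 0.1% ethanol for the same period. If the solvent raises or lowers differentiation, it does so in both, and the comparison still measures what adding Alda-1 does. To account for the difference, ethanol would have to act differently when the drug is present. That is conceivable, since ALDH2 clears the acetaldehyde made from ethanol, but it would require the solvent to generate enough acetaldehyde to hold back the controls substantially. At roughly 17 mM, this is an ordinary vehicle concentration, preadipocytes have little capacity to oxidise ethanol compared with liver cells, and the cells are being driven by a strong hormonal cocktail. A hidden effect large enough to explain a doubling of adipocyte transcripts is unlikely.

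The measurements also support one another. Oil-Red O reports stored neutral lipid, which by itself could mean that the same adipocytes had simply accumulated more fat. Fabp4 and Adipoq report the adipocyte gene programme, so their rise points to greater differentiation as well. Agreement across four independent experiments makes a single unusually good plating a poor explanation.

The result can be reported as it stands: relative to matched vehicle, Alda-1 during induction increased day 8 lipid staining by about 50% and doubled both adipocyte markers.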